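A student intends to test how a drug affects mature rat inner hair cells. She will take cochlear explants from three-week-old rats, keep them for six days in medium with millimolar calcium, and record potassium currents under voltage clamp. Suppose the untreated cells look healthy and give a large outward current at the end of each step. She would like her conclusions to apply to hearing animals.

Outward current in mature inner hair cells comes from fast BK channels plus slower channels, and keeping that mature profile requires continuing transduction.

**1. Does her large current establish maturity?**

No. Apical cells in young post-hearing gerbil explants lose BK by about day 5 in millimolar calcium, which suppresses resting transduction, yet keep a large slow current. On thinner evidence, the immature inward rectifier I_K1 can return. Regression is reasonably likely in rats, but its occurrence and timing need checking.

**2. What should she measure?**

She should read BK near −25 mV, 0.7 ms into the step, and seek I_K1 with hyperpolarising steps from −64 mV. She needs both measurements in acute tissue and on day 6, including untreated cultures.

**3. What should she do with the answer?**

If BK persists and I_K1 stays absent, she keeps her medium. Otherwise, she shortens the culture or tries about 40 µM calcium, which prolongs BK retention in gerbils, comparing it with 40 mM potassium in 1.3 mM calcium. If neither preserves maturity and her drug readout, she should use acute tissue.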